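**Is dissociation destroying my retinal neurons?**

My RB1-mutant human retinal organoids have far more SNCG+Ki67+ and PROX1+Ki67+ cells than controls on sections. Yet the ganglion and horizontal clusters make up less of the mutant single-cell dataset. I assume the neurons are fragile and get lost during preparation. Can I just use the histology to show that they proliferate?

**Best answer:** Check what those stained cells are first. After RB1 loss, dividing cone precursors can express SNCG and PROX1, producing exactly this mismatch. Remove doublets, annotate your clusters from many genes, and look for both transcripts among the cycling cones.

Then restain with a cone marker on the same section as your nuclear dye, Ki67 and lineage antibody. Another neuronal antibody might label the same impostors, and staining the next section won't identify them individually. RXRγ is an option, but it catches some normal ganglion cells. If your controls show that, try CRX or OTX2 and make sure your tumor is positive.

Using z-stacks, split lineage-positive cells into cone-positive and cone-negative groups. The first group divided by the total is your contamination. The second contains your candidate neurons, so report their number per organoid and the fraction with Ki67. Any still cycling deserve a VSX2 panel, as they could be progenitors.

This fix hasn't been benchmarked, so measure contamination for each antibody in both genotypes.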